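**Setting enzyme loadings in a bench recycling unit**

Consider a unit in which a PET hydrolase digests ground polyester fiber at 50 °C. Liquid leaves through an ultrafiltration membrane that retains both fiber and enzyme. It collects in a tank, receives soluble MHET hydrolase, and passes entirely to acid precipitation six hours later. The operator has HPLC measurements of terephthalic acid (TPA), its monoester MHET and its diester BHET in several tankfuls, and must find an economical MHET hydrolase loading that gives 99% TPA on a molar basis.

Most workers would first try several loadings, measure each at one fixed time, and keep the lowest that meets the specification. Whether this is sound depends on where the added enzyme acts.

When free MHET hydrolase is mixed with a PET hydrolase and its solid substrate, even small amounts can retard the attack on the polymer. The compensating removal of inhibitory MHET matters only later. Thus a one-day measurement may show conversion declining with dose, although a two-day measurement favors an intermediate dose. This behavior is not found consistently, and anyone running a mixed reactor should test for it by following each dose and a zero-dose control over time.

In the present unit, the membrane keeps the polymer and PET hydrolase upstream, and nothing returns from the tank. The second enzyme can neither hinder nor assist digestion. The simple titration is therefore correct, and it proceeds as follows.

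1. Take liquid from the tankful richest in MHET, and divide it among vessels held at the tank's temperature and pH.
2. Add MHET hydrolase in a twofold dilution series, with three vessels per loading and three without enzyme.
3. Stop all reactions at six hours, and measure the three compounds against standards.
4. Calculate purity as moles of TPA divided by the summed moles of TPA, MHET and BHET. Verify that the sum agrees with that of the starting liquid.
5. Adopt the smallest loading that reliably reaches 0.99, and verify it in one full tank.

The purity curve should rise and then flatten as MHET is exhausted. A plateau below the specification calls for a look at residual BHET, which some MHET hydrolases cleave poorly. Enzyme added beyond the plateau merely increases the cost.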